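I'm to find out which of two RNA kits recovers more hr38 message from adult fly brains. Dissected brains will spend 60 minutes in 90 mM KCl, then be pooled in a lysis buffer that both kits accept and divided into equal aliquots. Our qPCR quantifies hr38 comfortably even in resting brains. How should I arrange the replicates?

The hour catches my eye, because it comes from faster stimuli. A slow response sampled on a fast one's schedule can pass for a failure, and KCl is slow: hr38 rises only about 2.5-fold by then. If I were measuring induction, I'd wait 90 minutes.

But both kits draw on the same lysate. However little hr38 has accumulated, each gets the same amount, and even the resting level is measurable. Harvest time can't decide which kit wins.

I'll keep the hour and replicate the extraction, with four aliquots per kit, processed in alternating order and eluted in equal volumes. Then I'll reverse-transcribe equal volumes and compare cycle thresholds on one plate.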